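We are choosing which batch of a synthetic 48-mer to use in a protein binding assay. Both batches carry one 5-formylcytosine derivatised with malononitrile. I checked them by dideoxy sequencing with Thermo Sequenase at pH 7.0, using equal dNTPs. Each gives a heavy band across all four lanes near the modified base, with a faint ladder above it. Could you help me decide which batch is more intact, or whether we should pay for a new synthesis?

Bands like these arise when the polymerase inserts A opposite the adduct and then pauses, so intact DNA can produce them. Although the adduct is known for reading as T, the enzyme also inserts G, which extends more readily. Before judging either batch, repeat with dATP lowered to 37.5 µM, dGTP raised to 150 µM, and dCTP and dTTP at 75 µM. Scale each terminator with its dNTP and allow two hours at 60 °C. A weaker stop with more full-length product points to pausing. Some may persist, so check template mass before reordering.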